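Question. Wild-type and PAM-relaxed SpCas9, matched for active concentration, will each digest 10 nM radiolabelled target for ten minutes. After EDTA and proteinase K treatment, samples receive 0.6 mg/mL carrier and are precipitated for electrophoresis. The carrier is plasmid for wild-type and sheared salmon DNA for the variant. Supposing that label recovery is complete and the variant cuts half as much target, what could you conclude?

Model answer. A partly dead variant preparation is not the explanation, since active concentrations are matched.

The samples do differ in a bulk additive that the enzyme can bind. Wherever such material shares a scarce catalyst with the substrate, activity reads low. During Cas9 digestion, sheared genomic DNA inhibits far more than the same mass of plasmid, probably by trapping enzyme. It lowers the wild-type plateau and can silence relaxed variants, so it could make this variant look falsely poor.

That requires carrier to meet working enzyme. Here it arrives after magnesium has been chelated and Cas9 digested, when the cleaved fraction is already fixed. The ordinary reading therefore stands: under these conditions, the variant cleaves half as much of this target in ten minutes.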